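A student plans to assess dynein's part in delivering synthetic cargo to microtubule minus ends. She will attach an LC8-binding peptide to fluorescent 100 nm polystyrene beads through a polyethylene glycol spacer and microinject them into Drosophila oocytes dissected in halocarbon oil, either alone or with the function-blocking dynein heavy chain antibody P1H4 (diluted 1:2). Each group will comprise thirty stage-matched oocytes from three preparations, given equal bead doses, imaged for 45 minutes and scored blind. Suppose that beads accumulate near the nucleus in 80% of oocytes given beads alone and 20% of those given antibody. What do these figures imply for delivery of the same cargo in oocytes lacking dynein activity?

Let's first ask whether the beads need a motor. With a rough cytoplasmic diffusion coefficient of 0.1 µm²/s, they spread about 25 µm in 45 minutes and concentrate nowhere. Dynein at roughly 0.5 µm/s could cross 100 µm in that time even with a net efficiency of a tenth, so the window suits active delivery.

Could the antibody preparation act nonspecifically? If we inject a few percent of the oocyte's volume at roughly 1 to 5 mg/mL, we add about 0.1 mg/mL to cytoplasm holding around 100 mg/mL of protein, which is negligible crowding. There is enough antibody to coat bare beads, but PEG limits adsorption, and both groups meet far more protein inside. Coating or clumping would have to disable delivery in three quarters of otherwise successful oocytes, which seems less likely than the antibody's known action. Matched control IgG would check this.

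Is the block complete? That dose gives several hundred nanomolar antibody against perhaps 100 nM dynein, both rough figures. We can expect strong inhibition, but uneven mixing or early runs could leave some delivery. The remaining 20% therefore need not represent a second pathway.

We should expect delivery to be strongly impaired without dynein activity, with accumulation in around a fifth of oocytes or fewer, provided their polarity is otherwise intact. The fall from 24 to 6 of 30 supports dynein dependence, whether through transport, anchoring or restraint of cytoplasmic streaming. It does not show that the peptide itself links the beads to the motor.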